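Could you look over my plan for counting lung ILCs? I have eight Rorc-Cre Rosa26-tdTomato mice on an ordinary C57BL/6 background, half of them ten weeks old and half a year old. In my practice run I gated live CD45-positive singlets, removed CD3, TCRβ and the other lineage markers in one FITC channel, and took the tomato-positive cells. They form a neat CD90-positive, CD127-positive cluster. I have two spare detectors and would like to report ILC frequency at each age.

Give one of those spare detectors to CD5, and exclude CD5-positive cells before you call anything an ILC. Your reporter also labels αβ T cells, which vastly outnumber ILCs and can lower CD3 and their receptor together. Even slight leakage can leave T cells making up roughly 40–80% of your gate. They share CD90 and CD127 with ILCs, so the neat cluster proves little. CD5, however, stays high on activated T cells with little surface receptor.

1. Stain for CD3, TCRβ and CD5. Keep CD5 out of the FITC dump, where dim cells are harder to resolve.
2. Gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, tomato-positive cells.
3. Plot CD5 within that gate. Set the boundary with a fluorescence-minus-one control and the T cells in the same sample, and keep the negative cells.
4. Measure the CD5-positive fraction, f, in every lung. The corrected frequency is the apparent frequency multiplied by (1 − f). The evidence for the range above is limited, and your age groups may differ, so never substitute a borrowed value.
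5. Show the CD5 plot with your results. Describe the practice samples only by their markers, stating that the population may contain many T cells.

To check the separation, sort both CD5 fractions and measure Trac and Trdc transcripts by quantitative PCR alongside αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the discarded fraction supports αβ T cell identity, although it does not prove receptor rearrangement. The retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells.

Finally, tomato also marks cells that expressed RORγt only in the past. If you want to count current ILC3s, use your other detector for RORγt staining, with a fixation protocol that preserves the reporter signal.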